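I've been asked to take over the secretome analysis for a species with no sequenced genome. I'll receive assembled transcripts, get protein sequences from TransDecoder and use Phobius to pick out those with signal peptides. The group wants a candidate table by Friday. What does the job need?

I need to look at the rejects. Some predicted proteins get an N-terminal helix call in place of the expected signal peptide, and filtering straight away loses them. I suspect starts placed too far upstream. So wherever there's an early helix without a signal peptide, I'll cut back to the methionine closest to the helix, note the position and repeat Phobius. For this species I also want a sample of the changed calls aligned with curated homologs. Provided those are secreted and start about where I cut, Friday's table will include the new positives as putative secreted proteins.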